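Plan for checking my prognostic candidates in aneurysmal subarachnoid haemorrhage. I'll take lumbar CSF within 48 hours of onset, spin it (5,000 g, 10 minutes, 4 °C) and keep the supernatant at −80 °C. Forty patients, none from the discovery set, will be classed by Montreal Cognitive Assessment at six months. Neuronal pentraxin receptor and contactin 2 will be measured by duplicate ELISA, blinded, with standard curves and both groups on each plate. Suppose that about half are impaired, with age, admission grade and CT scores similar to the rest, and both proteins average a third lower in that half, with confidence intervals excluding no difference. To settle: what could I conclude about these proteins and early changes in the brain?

ELISA on spun CSF measures soluble protein, whose concentration reflects release from tissue, dilution, breakdown and clearance. Neuronal pentraxin receptor helps organise excitatory synapses, and contactin 2 is an adhesion protein involved in axon-glia contacts. Both are shed into CSF, so they are plausible, indirect readouts of neuronal state.

Could heavier bleeding simply dilute them in the impaired group? A fall of a third by mixing alone would need roughly a third of the sample volume to be additional blood. Similar CT scores and admission grades make such a systematic difference unlikely. Processing is shared, and blinding and mixed plates protect against assay bias.

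I could therefore conclude that the candidates have held up in an independent cohort: lower CSF levels within 48 hours are associated with cognitive impairment at six months, among patients of similar age and initial severity. This supports an early biological difference that routine grading misses, and it is consistent with altered synaptic and axonal biology.

The concentrations do not identify that alteration. Fewer synapses, reduced expression and reduced shedding could all lower them, and one sample cannot show whether levels fell after the bleed or were already low. Nor does the association show that either protein causes impairment.

I'll report both as replicated prognostic associations, with effect sizes and confidence intervals. With about twenty patients per group, ROC estimates will be imprecise, so clinical cut-offs belong in a larger cohort.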